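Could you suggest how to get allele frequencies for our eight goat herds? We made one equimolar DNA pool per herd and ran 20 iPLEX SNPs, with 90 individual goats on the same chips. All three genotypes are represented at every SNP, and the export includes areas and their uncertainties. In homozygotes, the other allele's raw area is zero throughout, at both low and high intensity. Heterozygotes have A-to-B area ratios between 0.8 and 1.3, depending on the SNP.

Most people would take the raw area ratio and correct it for heterozygote imbalance, and that is right here. Subtracting uncertainties and calibrating on three genotype means help when absent alleles pick up area, pulling homozygotes inward. Your absent alleles read zero, so your homozygotes already sit at 0 and 1.

For each SNP, calculate k as the mean of area_A/area_B among heterozygous goats. Then estimate each herd's B frequency as k × area_B/(area_A + k × area_B). Exclude failed reactions as you normally would, and go ahead with the herd comparison.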